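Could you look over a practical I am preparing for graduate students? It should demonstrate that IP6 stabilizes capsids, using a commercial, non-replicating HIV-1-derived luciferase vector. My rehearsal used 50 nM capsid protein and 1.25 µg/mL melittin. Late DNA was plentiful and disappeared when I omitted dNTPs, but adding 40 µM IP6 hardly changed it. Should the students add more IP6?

Your 1.25 µg/mL melittin is what stands out. Under about 2.5 µg/mL at that particle concentration, nucleotides can enter while cores apparently stay protected, possibly by membrane remnants. Extra IP6 would leave the unsupplemented signal just as high.

That boundary is only loosely established, so rehearse again with 1, 2.5, 5, 10 and 20 µg/mL, pairing tubes with and without IP6. Look for late DNA falling only in the tubes without it. Give the class a dose where the fold difference is large and has stopped growing, with supplemented yield intact. Try 10 µg/mL first.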